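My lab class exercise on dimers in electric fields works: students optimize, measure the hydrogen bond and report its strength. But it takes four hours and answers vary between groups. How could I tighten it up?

Give everyone the same preoptimized starting geometry and one explicit definition of strength. The time most likely goes on optimizing a floppy dimer, and the scatter probably comes from groups reaching different structures or reporting different quantities. Last term's reports will tell you which: different distances point to geometry or settings, while matching distances with different strengths point to the analysis.

I'd make these changes:

- Define strength as the binding energy: the energies of both monomers, each optimized with its dipole aligned in the same field, minus the dimer energy. Supply the monomer values to save time. Using zero-field monomers wrongly counts their own interaction with the field as bonding. Contact distance is a poor substitute, since it can plateau while binding grows.
- Supply a template that fixes the method, basis, grid and convergence. For a water or hydrogen fluoride dimer, B3LYP-D3/6-31+G(d,p) is quick and adequate for trends. Have everyone use counterpoise correction, or nobody.
- Specify the field's axis, sign and units, pointing it along the donor bond toward the acceptor and noting that 0.001 atomic units is about 0.051 V/Å. Turn off automatic reorientation and constrain the alignment, since the dimer can otherwise turn in the field.
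- Use fields such as 0 to 0.025 atomic units in steps of 0.005. Binding may barely change or slightly weaken up to about 0.010, so check the onset with your template. Have each group run zero plus two others, with overlap between groups, and pool the results.
- Provide a spreadsheet for the subtraction and unit conversion, and have groups match your zero-field result within about 0.01 Å and 0.5 kJ/mol before continuing.

Aim for two hours, with 20 minutes of introduction, 25 for the zero-field check, 40 for the field runs and 35 for discussion. Have a teaching assistant try it on the classroom machines first, and keep finished outputs for anyone stuck longer than ten minutes.

If it still overruns, let students optimize once and run single points on geometries you supply. If it finishes early, have them compare distance and donor stretching frequency against binding energy, which makes any remaining disagreement part of the lesson. The stretch can shift red before binding increases, partly because the field also softens isolated molecules, so trust the energy.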